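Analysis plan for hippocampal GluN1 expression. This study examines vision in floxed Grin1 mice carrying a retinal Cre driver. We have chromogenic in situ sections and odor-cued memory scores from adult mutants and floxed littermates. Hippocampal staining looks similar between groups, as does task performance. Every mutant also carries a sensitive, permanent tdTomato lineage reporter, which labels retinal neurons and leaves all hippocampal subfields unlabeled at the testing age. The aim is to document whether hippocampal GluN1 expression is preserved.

Use the standard comparison of staining between genotypes, and describe hippocampal expression as preserved if that comparison supports it. Nearly normal staining is unreliable where Cre has acted in part of a population, because expressing neurons can conceal many deleted neighbors and may support normal behavior. Such regions call for scoring receptor currents cell by cell. In these mice, the lineage reporter shows no history of hippocampal Cre activity, so those recordings are unnecessary.

1. Present the hippocampal reporter images alongside the retinal images. The retina demonstrates that the reporter works, and the permanence of the label means that adult tissue also reflects earlier recombination.
2. Select in situ sections at matching anatomical levels. Compare mutants with littermates processed in the same batch, since development time affects darkness. Exclude torn or folded sections before revealing genotype.
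3. Image all sections with fixed illumination and exposure. Have a blinded analyst outline CA1, CA3 and the dentate gyrus, measure optical density, and subtract background from nearby white matter.
4. Average the sections to obtain one value per subfield per mouse. The animal is the experimental unit, and additional sections do not increase the sample size.
5. Estimate the genotype difference in each subfield with a 95% confidence interval, including staining batch in the model. Show individual animals and state their number. Treat the values as semiquantitative, without converting optical density into receptor numbers.
6. Analyze memory scores separately, again by animal, and report them as task performance.

If the measurements agree with the initial inspection, the report will state that hippocampal GluN1 mRNA staining was comparable between genotypes and that no hippocampal recombination was detected. The hippocampus will then be treated as outside the deletion when the visual experiments are interpreted.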